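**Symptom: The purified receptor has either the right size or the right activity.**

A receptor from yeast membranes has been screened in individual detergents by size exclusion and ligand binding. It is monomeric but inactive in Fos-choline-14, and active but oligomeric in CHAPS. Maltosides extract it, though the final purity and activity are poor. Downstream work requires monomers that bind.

The usual response is to rely on CHAPS and reduce the harsher Fos-choline-14 as far as possible. Unfortunately, a severalfold surplus of CHAPS restores oligomers or aggregates, and continued ligand binding can disguise the failure.

**Remedy:** Maintain at least as much Fos-choline-14 as CHAPS by weight. Dissolve the membranes in 0.25% Fos-choline-14 and 0.1% CHAPS, then use 0.1% apiece for affinity and size-exclusion chromatography. Include 1 µM ligand throughout, along with cholesteryl hemisuccinate at one tenth of total detergent. Do not raise CHAPS to its critical micelle concentration of about 0.5%. It works as an additive to the Fos-choline-14 micelles.

**Confirmation:** Test binding on the monomer peak itself, and inspect particle dimensions by negative-stain electron microscopy. If tuning is required, change CHAPS alone and settle on the minimum that retains binding.

**Limits:** These values were developed for MT1 and are only a first guess for other receptors. Whether the ratio or the absolute amount of CHAPS drives oligomer formation is unknown, so repeat the sizing run after any change.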